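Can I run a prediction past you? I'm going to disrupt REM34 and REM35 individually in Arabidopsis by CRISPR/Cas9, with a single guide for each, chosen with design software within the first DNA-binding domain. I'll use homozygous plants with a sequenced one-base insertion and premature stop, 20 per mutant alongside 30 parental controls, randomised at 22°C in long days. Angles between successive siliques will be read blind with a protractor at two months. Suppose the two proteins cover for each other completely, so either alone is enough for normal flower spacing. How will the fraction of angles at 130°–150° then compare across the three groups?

Under the stated assumption, each single mutant retains one protein that is sufficient for normal spacing. A difference would therefore require something beyond the loss of the targeted gene.

One possibility is an off-target mutation. To shift the angles, it would have to disrupt a gene affecting phyllotaxis or stem growth and be present in a substantial share of the plants. With a software-selected guide in Arabidopsis, that combination is unlikely. The most relevant unintended target is the partner gene, because REM34 and REM35 are related and closely linked, so a second lesion could persist and create a double mutant. Cutting would still require a near-matching sequence beside a suitable PAM, which guide design normally screens out. Sequencing the corresponding site in the partner would settle this cheaply.

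Another possibility is that a truncated product interferes with the remaining protein. It would have to accumulate and retain a binding activity. A frameshift within the first DNA-binding domain leaves a short fragment without that domain intact, so a simple loss of function is much more likely.

The fraction of angles at 130°–150° should therefore be about the same in rem34, rem35 and the parental controls, with each distribution peaking near 137.5°. The shared fraction will be below 100%, since natural variation, stem twisting and protractor error affect all three groups. That result would fit complete redundancy, but would equally fit neither gene affecting spacing. Distinguishing these requires a double mutant, best made by editing both genes together because of their linkage.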